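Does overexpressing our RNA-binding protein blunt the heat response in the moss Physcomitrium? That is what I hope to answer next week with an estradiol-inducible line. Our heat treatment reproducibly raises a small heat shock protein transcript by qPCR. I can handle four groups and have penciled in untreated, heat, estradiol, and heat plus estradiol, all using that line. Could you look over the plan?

Replace the unheated groups with heated parental moss, with and without estradiol, matching solvent throughout. Otherwise, any action of estradiol will be attributed to your protein. Estradiol alone can dampen MEcPP-triggered stress markers in Arabidopsis. Evidence is sparse and may not apply to moss, so let the parent tell you.

Calculate Ct(reference) − Ct(marker), then subtract the parent's mean change with estradiol from the transgenic line's. Test this genotype × estradiol interaction by two-way ANOVA and give its confidence interval. Only a decline beyond the parent's supports your idea.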